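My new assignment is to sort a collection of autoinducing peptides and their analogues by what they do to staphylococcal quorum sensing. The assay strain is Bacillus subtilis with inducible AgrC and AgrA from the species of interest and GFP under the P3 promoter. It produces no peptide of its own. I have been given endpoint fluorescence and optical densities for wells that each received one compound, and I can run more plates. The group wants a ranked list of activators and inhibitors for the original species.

A quick sort into above and below vehicle could put real inhibitors on my activator list. It is tempting to assume that an inhibitor does nothing without an agonist to block, but in B. subtilis it can move the signal either way. On S. aureus AgrC-I, I would expect AIP-II to fall below vehicle and AIP-III to give about seven-tenths of the cognate response, although both inhibit natively.

First I need to know my range. I will calculate F as blank-corrected fluorescence per OD600 for uninduced cells, induced vehicle controls and induced cells with saturating cognate peptide. Basal AgrA activity may leave only about a doubling for the peptide to produce, which says little about the native response. If the background is high, I will check an AgrA-only strain and titrate the inducer, looking again at growth and inhibitor behaviour.

Second, I will run several known inhibitors by themselves, with noncognate natural peptides among them. Any that light up will show me how misleading a positive can be.

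Third, I will express each candidate as (F_sample − F_vehicle)/(F_cognate − F_vehicle), without clipping at zero. Even a score above one half earns only a provisional label.

Fourth, everything goes into competition with cognate peptide, including the brightest compounds. This is the main gap in the data I was given. I can pilot 1 µM candidate against 200 nM cognate. If a compound raises the signal alone and lowers it in competition, I will record it as a partial agonist here and a possible native inhibitor.

Fifth, I will rank from full titrations, since one saturating dose hides differences.

Finally, I will confirm the important directions in a reporter of the original species. A whole-operon Bacillus strain would leave the host problem in place. I expect most directions to hold, but that expectation rests on small panels and cannot vouch for any one compound.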